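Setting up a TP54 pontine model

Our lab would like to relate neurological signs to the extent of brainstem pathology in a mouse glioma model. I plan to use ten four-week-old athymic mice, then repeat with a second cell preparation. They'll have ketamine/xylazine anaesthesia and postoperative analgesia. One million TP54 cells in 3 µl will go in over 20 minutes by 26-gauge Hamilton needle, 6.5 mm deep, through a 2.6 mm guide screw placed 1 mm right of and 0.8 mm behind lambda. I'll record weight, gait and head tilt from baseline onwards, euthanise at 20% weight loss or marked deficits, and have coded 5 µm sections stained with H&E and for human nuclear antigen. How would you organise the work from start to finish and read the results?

I first check whether the cells fit. At roughly 1–2 picolitres each, a million occupy 1–2 µl, so the suspension is thick but injectable if freshly mixed. Delivery at 0.15 µl/min is gentle, although 3 µl is appreciable in a pons of roughly 15–20 µl. I would expect any injection-related deficits to ease within days, whereas tumour signs should progress over weeks.

Next I check depth. Measured from the skull, 6.5 mm could overshoot, but the protruding screw takes up roughly 1–2 mm, leaving the tip around pontine depth. I would measure from the screw top and confirm placement with dye.

Ketamine/xylazine gives roughly 30 minutes of surgical anaesthesia, which is tight for screw placement plus infusion but workable if these are done separately.

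I would therefore record baselines, implant screws and inject about a week later, keeping mice warm and pausing before slow needle withdrawal. I would weigh daily and score gait and head tilt on a fixed scale, using peak weight as the reference because these mice are growing. At the humane endpoint or a preset final date, I would score once more, perfuse and section the whole brainstem and cerebellum at regular intervals. H&E shows mass effect and necrosis, while human nuclear antigen maps tumour volume and infiltration.

The plan should work, and I expect progressive weight loss, ataxia and tilt with pontine tumours in both cohorts. I would relate final scores to tumour extent and location, remembering that shared endpoints narrow the severity range and that tilt may particularly reflect vestibular or cerebellar involvement.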